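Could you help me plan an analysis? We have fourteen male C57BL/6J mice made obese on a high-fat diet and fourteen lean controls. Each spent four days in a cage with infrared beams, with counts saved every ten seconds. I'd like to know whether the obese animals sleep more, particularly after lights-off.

Your files can tell you about movement, but the sleep question needs EEG/EMG. The usual conversion, which calls 40 seconds without a beam break sleep, works reasonably in healthy lean mice. In your comparison it could hide a real excess of one to two hours a day. Trying 20, 30 or 50 seconds does not fix this, so four matching null results would offer no comfort.

First, sum each mouse's counts by light phase and in two-hour bins. Present these as locomotor activity, saying that they cannot establish whether sleep differs. Even low nighttime counts won't settle it, because diet can affect sleep and movement separately.

Next, record EEG/EMG in both groups. Provide bedding and nesting material and keep weighing the animals, since tethering in sparse cages can stall high-fat weight gain.

If you still want a proxy, record it alongside EEG. For each mouse and phase, subtract EEG sleep from proxy sleep. The obese mean of those errors minus the lean mean must be small beside the effect you expect.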